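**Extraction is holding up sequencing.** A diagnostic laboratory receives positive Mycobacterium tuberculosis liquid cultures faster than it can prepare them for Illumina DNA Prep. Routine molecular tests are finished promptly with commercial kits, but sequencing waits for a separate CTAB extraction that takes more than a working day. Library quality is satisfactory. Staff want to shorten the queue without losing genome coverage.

Trial GenoLyse on inactivated cells, then ethanol-precipitate the supernatant and clean it with one volume of AMPure XP beads. Rejecting alkaline kits because they separate DNA strands overlooks a workable option: after purification, these extracts can tagment and sequence about as well as CTAB DNA. Test every reagent separately, since Xpert buffer fails even when yields look generous. Amplifying about 600 bp of mycobacterial DNA helps expose such failures. Because supporting data are sparse, switch only after your own cultures, including weak ones, give adequate libraries, mapping and depth.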